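Anyone sequencing antibody-coated and uncoated gut bacteria would assume that trimming both datasets to equal size makes them comparable. From my reading, the original imbalance in depth can still affect the targeting score, perhaps because rare sequences have already been filtered out. So identical processing doesn't remove a sample's incidental traits from its score.

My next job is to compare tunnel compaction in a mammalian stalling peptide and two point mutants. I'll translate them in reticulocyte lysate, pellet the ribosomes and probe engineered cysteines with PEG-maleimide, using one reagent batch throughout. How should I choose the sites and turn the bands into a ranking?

Again I have uniform treatment of unlike samples, whose own quirks could masquerade as my result. My counterpart to depth is how far each chain labels when fully emerged. In one bacterial peptide, extended variants level off at roughly half the compact wild type's value, making them look more buried. For mine that's only a suspicion, of unknown direction.

I'll settle it by measuring each construct's plateau, and infer compaction only from the fall relative to that. I'll start with sites every five residues from 20 to 45 from the P site, going further until I see both floor and plateau. Then I'll compare half-plateau boundaries, calibrated against compact and extended references on mammalian ribosomes.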